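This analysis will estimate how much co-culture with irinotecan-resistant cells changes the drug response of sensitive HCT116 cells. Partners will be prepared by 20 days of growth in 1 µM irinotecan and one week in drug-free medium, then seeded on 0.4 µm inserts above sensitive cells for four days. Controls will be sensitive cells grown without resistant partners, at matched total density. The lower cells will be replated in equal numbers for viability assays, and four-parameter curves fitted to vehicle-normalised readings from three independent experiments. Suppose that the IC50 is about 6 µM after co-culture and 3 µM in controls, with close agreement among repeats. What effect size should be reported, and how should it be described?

Let's start with the ratio: 6 µM divided by 3 µM is two. Before naming it, we should ask whether the partners could have lost resistance during eleven drug-free days. Resistance acquired over only 20 days can fade, but fading would make them more like control cells and tend to shrink the effect. It would not readily create a reproducible doubling. A partner IC50 at the end of co-culture would document their state without changing our measured ratio.

Next, what does the assay assume? Vehicle-normalised curves were developed for evenly seeded, proliferating cell lines, and comparisons rely on similar growth during exposure. That matters because irinotecan acts mainly in S phase, so slower cells can look resistant. Here we have the same adherent, fast-growing line in both arms, with matched density and equal replating, while the insert keeps partners out of the assayed population. We would need a substantial, persistent slowdown to explain a twofold shift, and nothing given suggests one. The vehicle wells will show whether growth differed markedly.

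We should report an approximately twofold increase in irinotecan IC50, from about 3 to 6 µM, with a 95% confidence interval calculated from the three paired log IC50 ratios. We can describe it as a modest, reproducible reduction in sensitivity after four days of non-contact co-culture with irinotecan-selected cells, relative to density-matched controls. It is consistent with an effect carried through the shared medium, although it does not identify the mediator or establish that the change is permanent.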